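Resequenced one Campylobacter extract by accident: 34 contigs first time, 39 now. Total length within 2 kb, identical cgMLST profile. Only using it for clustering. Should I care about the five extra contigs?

No. A difference of 34 versus 39 contigs is ordinary variation between runs, and with an identical cgMLST profile, both assemblies will land in the same place in your cgMLST clustering.

Each run samples the genome a little differently, so small changes in coverage or insert size alter where the assembler breaks at repeats and which short fragments survive the length cutoff. Your 2 kb difference is only about 0.1% of a Campylobacter genome, and nothing here suggests contamination or a mix-up.

Keep one assembly in the analysis so that the duplicate doesn't look like a cluster of two isolates. I'd use the 34-contig version and record the other as a technical replicate, since it makes a handy reproducibility check. There's no need to merge the reads or rerun anything.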